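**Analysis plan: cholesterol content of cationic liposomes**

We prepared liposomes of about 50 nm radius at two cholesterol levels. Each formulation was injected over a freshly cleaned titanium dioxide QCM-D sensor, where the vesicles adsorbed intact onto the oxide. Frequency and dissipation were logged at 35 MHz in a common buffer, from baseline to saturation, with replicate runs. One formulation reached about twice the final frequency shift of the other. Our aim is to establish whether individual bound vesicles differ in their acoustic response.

A quick comparison of endpoint ΔD/|Δf| values would confuse crowding with a property of the vesicles, because the ratio changes as the surface fills. We will therefore compare zero-coverage intercepts.

Such intercepts are unreliable for vesicles suspended on tethers, whose ratio keeps climbing as coverage falls. Ours lie in contact with the titanium dioxide, with no linker holding them off it, so the standard linear treatment applies.

1. Both channels will be referenced to the buffer baseline immediately before injection, with identical frequency normalization.
2. For every run, we will graph ΔD/|Δf| against |Δf| once the signals are well clear of noise and drift.
3. We will fit a line to the initial stretch, aiming for less than about 5% coverage, where frequency still tracks the number of vesicles.
4. We will report each formulation's mean intercept, fitting window and spread between replicates.

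A difference well beyond that spread will indicate different acoustic responses per vesicle. We will not assign it to membrane stiffness alone, since adhesion also affects how much a vesicle flattens.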